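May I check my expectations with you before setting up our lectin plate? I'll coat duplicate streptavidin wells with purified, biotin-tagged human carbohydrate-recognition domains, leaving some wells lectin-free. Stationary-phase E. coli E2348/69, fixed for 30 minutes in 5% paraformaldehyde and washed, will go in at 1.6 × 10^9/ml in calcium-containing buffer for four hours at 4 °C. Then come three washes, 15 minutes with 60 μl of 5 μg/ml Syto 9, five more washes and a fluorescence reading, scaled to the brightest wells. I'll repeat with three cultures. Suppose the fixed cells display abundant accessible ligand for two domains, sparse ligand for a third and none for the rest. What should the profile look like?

The supply of cells can be compared with the space available. Assuming 50 to 100 μl per well, roughly 10^8 bacteria face about 0.3 cm² of floor, which holds around 10^7. Settling of roughly a millimetre over four hours gives ample contact. This excess, together with multivalent attachment, could push a sparse ligand towards the same ceiling as an abundant one. However, retention through eight washes depends on the bonds formed per cell, so compression of the difference is likelier than its disappearance.

The stain could distort the profile if it ran out or produced substantial background. Each well receives 0.3 μg, roughly 10 μM or several times 10^14 molecules. A full layer of cells contains around 10^14 base pairs or fewer, so there is enough dye for strong staining, and 15 minutes is adequate for entry. Free Syto 9 fluoresces weakly, the purified protein coating offers little nucleic acid, and five washes remove most unbound dye. Background would have to rival millions of stained genomes to hide the strong signals, which is unlikely. Any dye lost from cells during washing should be a similar fraction across wells.

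The expected profile is therefore two high signals, with the brightest defined as 100%, a weaker third, and the remaining domains near the lectin-free wells. Those wells should be subtracted before scaling. The third signal may approach background if its ligand is very sparse, and its height reflects retained bacteria, so it will not be proportional to ligand abundance.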